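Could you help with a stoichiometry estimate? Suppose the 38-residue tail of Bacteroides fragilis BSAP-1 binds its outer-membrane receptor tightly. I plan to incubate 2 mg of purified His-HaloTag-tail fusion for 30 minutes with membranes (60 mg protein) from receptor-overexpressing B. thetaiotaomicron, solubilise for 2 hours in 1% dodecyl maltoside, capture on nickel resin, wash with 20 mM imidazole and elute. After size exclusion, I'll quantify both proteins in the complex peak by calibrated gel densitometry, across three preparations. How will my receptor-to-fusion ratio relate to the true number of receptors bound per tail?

Your ratio, expressed in moles, should be close to the true number of receptors bound per tail. Calibrated densitometry is typically good to roughly 20%, which is enough to distinguish one receptor per tail from two.

Each fusion carries one tail, so counting fusions counts tails. At roughly 40 kDa, 2 mg is about 50 nmol, probably an excess over the receptor in your membranes. That excess will bind the nickel resin, but size exclusion should separate it from the much larger complex of fusion, receptor and detergent. Tight binding should keep the complex together during the washes and the column run.

Receptor sticking to HaloTag or the resin could inflate the ratio, but only if it survived purification in amounts comparable to the specifically bound receptor. HaloTag is a soluble, engineered bacterial enzyme with no expected affinity for this receptor, and dodecyl maltoside and the 20 mM imidazole wash suppress weak adsorption. Any remaining material would also have to run in the complex peak. Against a tightly binding tail that enriches the receptor directly, that background should be too small to change the stoichiometry.

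Convert each band to mass using its own protein's standard curve, divide by molecular mass, and average the receptor-to-fusion ratios from the three preparations. Values of about 0.8 to 1.2 would indicate one receptor per tail, while values near 2 would indicate two.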